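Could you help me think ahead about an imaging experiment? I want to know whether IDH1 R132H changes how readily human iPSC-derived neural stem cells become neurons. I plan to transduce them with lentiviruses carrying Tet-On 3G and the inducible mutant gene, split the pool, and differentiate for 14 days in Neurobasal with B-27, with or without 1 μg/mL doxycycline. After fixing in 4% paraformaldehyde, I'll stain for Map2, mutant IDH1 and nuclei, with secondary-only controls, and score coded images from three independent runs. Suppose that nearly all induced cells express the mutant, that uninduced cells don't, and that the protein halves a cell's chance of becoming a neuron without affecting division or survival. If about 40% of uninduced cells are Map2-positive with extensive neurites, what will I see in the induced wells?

Halving a 40% chance gives 20%, provided the mutant is the only important difference between the wells, so I need to ask what else the treatment does.

Doxycycline is my main candidate. Besides activating Tet-On 3G, it can inhibit mitochondrial translation and alter survival signalling, and maturing neurons depend increasingly on respiration. Fourteen days at 1 μg/mL could therefore shift differentiation somewhat. To mimic the mutant, though, it would have to halve neuron production by itself, and to hide the mutant it would have to double it. Either seems unlikely at this ordinary induction dose, especially with albumin in B-27 binding some of the drug. Cells carrying only Tet-On 3G, with and without doxycycline, would measure any smaller contribution.

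Could the other materials hide the effect? The antioxidants in B-27 might soften oxidative stress from the mutant's NADPH consumption, but they don't prevent 2-hydroxyglutarate production. Secreted 2-hydroxyglutarate could reach non-expressing neighbours, but there are hardly any. Both arms share the same lentiviral integrations, and paraformaldehyde preserves Map2 and neurites well. With division and survival unchanged, the denominator isn't distorted either.

I therefore expect roughly 20% of induced cells to be Map2-positive, against 40% without doxycycline, at a similar total nuclear count. Nearly all induced cells, including the neurons, should stain for mutant IDH1. The neurite network should look sparser because there are half as many neurons, although nothing in your assumptions requires each neuron to have shorter neurites.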